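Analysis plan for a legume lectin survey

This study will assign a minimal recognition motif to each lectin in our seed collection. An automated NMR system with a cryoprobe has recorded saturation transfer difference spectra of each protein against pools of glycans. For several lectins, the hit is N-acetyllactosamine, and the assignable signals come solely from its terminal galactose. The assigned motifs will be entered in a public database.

A sugar residue can be necessary for detectable binding yet give no resolved difference signal, even at its linkage position, because hydroxyl contacts and crowded protons escape observation. We will therefore retest each hit individually beside methyl β-galactoside and the β1,3 isomer, lacto-N-biose, under matched conditions at 2 mM. Lectins binding all three will be annotated as needing only galactose. Those binding just the parent will be annotated as probably also requiring GlcNAc and the β1,4 linkage. Other patterns will remain provisional pending affinity measurements, and negatives will apply only to that concentration.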